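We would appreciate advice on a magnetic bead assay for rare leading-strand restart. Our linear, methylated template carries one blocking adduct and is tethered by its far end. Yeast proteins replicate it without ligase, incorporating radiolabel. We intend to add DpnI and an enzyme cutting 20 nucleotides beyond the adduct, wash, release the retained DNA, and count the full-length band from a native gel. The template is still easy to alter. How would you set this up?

Use three enzymes with sites spaced about 20, 50 and 85 nucleotides beyond the adduct. Tethering does nothing to exclude lagging-strand daughters, which can survive your single cut, while true restart gaps can outreach even the last site. Treat separate bead portions with increasingly wide combinations, then denature each full-length band in a second dimension. Count from the narrowest combination preserving stalled and restart strands with no Okazaki smear. Showing downstream duplex is insufficient, as contaminants have it too. These positions are qualitatively supported starting points, and shorter gaps will go uncounted.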